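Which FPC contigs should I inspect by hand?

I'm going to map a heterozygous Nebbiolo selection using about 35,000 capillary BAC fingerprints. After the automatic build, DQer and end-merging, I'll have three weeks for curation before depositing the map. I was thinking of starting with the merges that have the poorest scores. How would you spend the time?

Spend it placing clones with markers or end sequences. Your merge list would miss chimeras made earlier in assembly. In heterozygous grape, these can remain loaded with questionable (Q) clones despite DQing, and rebuilding at 1e-60 leaves most intact.

Try a queue sorted by Q fraction only after checking it locally, as labs disagree. Contigs with around 20% Q or more should show clearly more chimerism than low-Q contigs matched for size and anchor count. Failing that, survey broadly. Break a contig when two chromosomes each claim at least two anchored clones.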